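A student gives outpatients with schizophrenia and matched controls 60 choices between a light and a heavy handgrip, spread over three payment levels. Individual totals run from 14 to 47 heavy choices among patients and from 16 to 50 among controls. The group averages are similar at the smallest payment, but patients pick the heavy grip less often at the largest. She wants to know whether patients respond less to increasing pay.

**1. When can pooled results from this task mislead?**

They can mislead when people who choose hard on every trial are concentrated in one group. If their share is p and others choose hard at rate f, the mean is p + (1 − p)f. They can be roughly three times as frequent among patients, inflating low-reward effort and masking a high-reward deficit, even in a mixed model. One then counts them by group and reports results with and without them. Labs do not consistently find this imbalance, so each sample needs checking.

**2. Does that concern apply here?**

It does not. All totals lie between 14 and 50 out of 60, so everyone used both options. There are no always-hard or always-easy responders to remove, and a second fit would be identical.

**3. How should she proceed?**

She should fit the usual mixed logistic regression to everyone, with group, payment, their interaction, age, sex, and participant intercepts and slopes. The interaction and the contrasts at each payment, with confidence intervals, answer her question.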